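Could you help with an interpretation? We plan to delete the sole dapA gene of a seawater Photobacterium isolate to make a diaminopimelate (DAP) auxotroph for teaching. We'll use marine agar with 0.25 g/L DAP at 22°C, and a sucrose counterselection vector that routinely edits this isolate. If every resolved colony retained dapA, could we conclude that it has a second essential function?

Most people would question the counterselection, but yours already works in this isolate. I'd look at the assumption that something provided outside is available inside. When a barrier intervenes, a perfectly adequate agent appears ineffective. In chromosome mapping, for example, an enzyme that digests DNA in thin tissue slices performs poorly in thick ones, possibly because it can't diffuse in.

Your barrier would be the cell envelope. Mutants unable to take up DAP would die of the ordinary wall defect, and you would credit dapA with a function it needn't have.

In the related Vibrio natriegens, DAP feeding doesn't seem to rescue lost synthesis, perhaps because uptake is poor. To check whether yours behaves similarly, supply tightly regulated dapA first, on a compatible plasmid without the homology arms. Keep it expressed while deleting the chromosomal copy, and confirm by flanking PCR. Then switch it off across a DAP concentration series, with lysine, threonine and methionine present. DAP-dependent growth would demonstrate rescue. Without it, keep the strain complemented, and measure uptake before proposing another function.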